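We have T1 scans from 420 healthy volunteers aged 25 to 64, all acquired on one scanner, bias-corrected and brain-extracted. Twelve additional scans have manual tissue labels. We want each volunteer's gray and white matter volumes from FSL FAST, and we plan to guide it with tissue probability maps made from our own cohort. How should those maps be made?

A voxel's intensity reflects its tissue mixture plus noise. Where intensity is ambiguous, a prior can tip the classification. FAST also fits iteratively, so its starting point can affect where it finishes.

Write person i's aligned tissue map schematically as Sᵢ = Tᵢ + b + eᵢ, where Tᵢ is the truth, b is shared error and eᵢ is individual error. Averaging gives

mean(S) = mean(T) + b + mean(e).

Adding volunteers shrinks the last term but leaves b. Standard MNI priors can contribute to b even when they only initialize FAST, apparently favoring white matter over gray. A clean average of MNI-seeded maps therefore passes some of that bias on. It follows that the first pass should use no priors.

1. Divide the volunteers into five-year bands, or ten-year bands if scans are scarce.
2. Run FAST without priors in native space and keep the partial volume maps. Inspect them for recurring mistakes, which would also enter b.
3. Within each band, scale the scans to a common gray matter intensity, align them rigidly to MNI to preserve size, and average them.
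4. Repeat nonlinear registration and averaging, coarse to fine, until the root mean square difference between successive templates levels off.
5. Apply each person's final transform to their partial volume maps and average each tissue separately.
6. Register the band's priors to each person and resegment, supplying the maps with `-A`, the transform with `-a`, and `-P` to retain them in the final classification. Without `-P`, age matching may add little.

On the twelve held-out scans, compute Dice = 2|A∩B|/(|A|+|B|) between automatic mask A and manual mask B, along with signed volume differences, for each tissue. Include prior-free and MNI-seeded baselines. Expect to beat prior-free segmentation for gray matter, though not necessarily for white. Direct evidence is limited and mostly concerns younger adults, so measure the gain here.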